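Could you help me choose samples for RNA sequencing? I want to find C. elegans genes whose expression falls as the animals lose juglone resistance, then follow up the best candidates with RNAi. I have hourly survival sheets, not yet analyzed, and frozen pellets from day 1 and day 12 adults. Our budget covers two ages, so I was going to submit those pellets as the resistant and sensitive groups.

Hold the submission, because those labels could be backwards. Acute juglone resistance can start lowest on day 1, peak around day 3 and still exceed its starting level on day 12. Findings vary between labs, so first measure survival yourself on days 1, 3, 5, 8 and 12. Then sequence your reproducible peak age against a clearly weaker, older age. Check both with paraquat and heat before calling any candidate a general resistance gene. An early improvement could reflect stronger defenses or reduced juglone uptake, though the uptake explanation has not been tested.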